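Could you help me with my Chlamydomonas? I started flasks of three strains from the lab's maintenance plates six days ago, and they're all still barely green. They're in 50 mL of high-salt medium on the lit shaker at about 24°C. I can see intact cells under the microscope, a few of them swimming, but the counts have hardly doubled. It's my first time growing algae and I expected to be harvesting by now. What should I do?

Your cells are most likely alive but short of carbon. High-salt medium (HSM) has no acetate, so they depend on CO2 from the air, which makes growth slow. Cells from old maintenance plates can also take days to recover, and a small scrape into 50 mL is a thin start.

Here is what I'd do:

1. Restreak all three strains on fresh TAP (Tris-acetate-phosphate) plates. Check their genotypes too, since arg7 strains need arginine, and nonphotosynthetic mutants need acetate and often dim light or darkness.
2. On the same day, put a generous loopful of each into 10 mL TAP in a 50 mL flask, breaking up the clumps. Shake at about 120 rpm and 24°C with a foam plug or loose cap. They should be clearly green in three to five days.
3. Measure the light at flask level, aiming for 50 to 100 µmol photons per square metre per second, and check whether it's on a timer. Continuous light is fastest.
4. When the starters reach 2 to 5 million cells per mL, dilute into 50 mL TAP at about 100,000 per mL. Expect doubling every 8 to 12 hours and a mid-log harvest in two to three days.

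To check the diagnosis, spin down 10 mL of each current culture at 1,000 g for five minutes, resuspend in TAP, and put it beside the original. Greening within three days points to carbon or light limitation, or a bad batch of HSM. If neither grows, check for bacteria under the microscope, then borrow a healthy culture and proven medium to test your setup.

If your experiment needs growth without acetate, wash the TAP starters into HSM, bubble with filtered air or ideally 2 to 5% CO2, and allow a couple of days to adapt before sampling.

Don't worry that only a few swim, as some lab strains barely do. A drop of Lugol's iodine in your sample stops the swimmers for counting.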